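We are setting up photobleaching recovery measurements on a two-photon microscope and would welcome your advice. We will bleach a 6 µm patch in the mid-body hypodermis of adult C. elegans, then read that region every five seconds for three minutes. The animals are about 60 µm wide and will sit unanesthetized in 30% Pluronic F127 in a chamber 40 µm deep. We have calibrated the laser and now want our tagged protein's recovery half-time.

The 40 µm depth stands out, because it compresses your worms by only a third. At that gap, adults shift roughly 25 µm between readings. That improves on about 120 µm in uncompressed gel, but unbleached tissue would still enter your region and imitate recovery.

Compression is 1 − (gap / worm diameter), and you need about 0.5–0.6 for the glass to grip. A 30 µm gap gives you 0.5 and should leave 1–2 µm of movement per interval.

Replace the chamber with a plain slide, and suspend 30 µm polystyrene beads in your F127 at 4°C. Spread this on a coverslip and around 10 µL of buffer holding the worms. Press the coverslip down to a single thickness of beads within two minutes, then allow gelling near 25°C. Your recording fits within the ten minutes that adults handle well.

Reports from different labs disagree, so record several unbleached animals first and measure their drift over the full three minutes. Internal structures can still wander a few microns, which matters for your patch, so register the frames before fitting.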